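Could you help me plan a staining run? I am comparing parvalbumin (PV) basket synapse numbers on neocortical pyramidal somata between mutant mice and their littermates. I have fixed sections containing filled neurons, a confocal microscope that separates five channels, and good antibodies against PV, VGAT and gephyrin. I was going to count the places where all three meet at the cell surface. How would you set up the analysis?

Add GABA-A receptor α1 and let it confirm your synapses. Roughly a fifth to a third of somatic inhibitory synapses have no detectable gephyrin, so your rule would undercount and favour large boutons. A mutation that reduced gephyrin could also masquerade as synapse loss.

First, hide the gephyrin channel and find every PV/VGAT bouton touching the reconstructed soma. Vary the size cutoff, because strict cutoffs preferentially remove gephyrin-negative boutons.

Next, accept contacts with α1 between bouton and soma, which helps exclude bystanders. This confocal criterion needs validation, so set distance limits against shifted-channel controls.

Then inspect every plane and mark gephyrin as detected or undetected. It may appear at fewer than half of appositions, so do not tune thresholds towards complete overlap. Bright dendritic puncta at the same depth argue against failed staining.

Finally, report appositions, confirmed synapses and the gephyrin-positive fraction for each cell and animal, without a fixed correction.

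The evidence is limited and varies between labs. Check some negative contacts by array tomography or serial electron microscopy in both genotypes.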